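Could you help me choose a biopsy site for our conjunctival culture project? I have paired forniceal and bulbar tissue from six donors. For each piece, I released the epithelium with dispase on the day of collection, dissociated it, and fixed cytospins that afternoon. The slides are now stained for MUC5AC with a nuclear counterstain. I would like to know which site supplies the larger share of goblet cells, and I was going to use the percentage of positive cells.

That percentage is the right measure. Had these been week-old outgrowths, stored mucin could have kept cells positive after they stopped making it. You fixed yours on collection day, so they represent the starting material you want to compare.

1. Set one positivity threshold using a negative antibody control.
2. With the site labels hidden, score several hundred nucleated cells per sample.
3. Calculate 100 × positive cells / total cells.
4. Subtract bulbar from forniceal values within each donor, and favour the site that comes out consistently higher.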